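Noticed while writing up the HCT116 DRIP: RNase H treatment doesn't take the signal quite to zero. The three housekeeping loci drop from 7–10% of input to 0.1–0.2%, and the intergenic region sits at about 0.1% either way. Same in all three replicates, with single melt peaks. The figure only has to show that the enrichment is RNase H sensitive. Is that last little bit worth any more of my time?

No, that is a clean result, and you can write it up as it stands. RNase H removes roughly 97 to 99% of the signal and brings your positive loci down to about the level of the intergenic region.

You should not expect zero. A little DNA sticks to beads and antibody in any IP, and qPCR is sensitive enough to measure it. Your intergenic region shows where that floor lies, since it gives 0.1% with or without treatment. The gap between 0.1 and 0.2% is just one PCR cycle, against a drop of about six cycles on treatment. With three agreeing replicates and single melt peaks, more enzyme or a longer digestion would not change your conclusion.

For the figure, I would do the following:

- Plot percent input with untreated and treated samples side by side at each locus, showing the three replicates as individual points.
- Include the intergenic region in the same panel, so readers can see that the treated samples fall to around background.
- Leave the background unsubtracted, and avoid expressing the data as fold over the treated sample, because such a small denominator makes the ratio needlessly noisy.
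- Use a linear axis, which makes the size of the drop immediately obvious.

For the text, you could write: "DRIP signal at all three housekeeping loci was RNase H sensitive, falling from 7–10% to 0.1–0.2% of input, close to the intergenic background of approximately 0.1% (n = 3)." Give the enzyme source, units per microgram of DNA and incubation conditions in the methods, and say in the legend whether the replicates are biological or technical.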